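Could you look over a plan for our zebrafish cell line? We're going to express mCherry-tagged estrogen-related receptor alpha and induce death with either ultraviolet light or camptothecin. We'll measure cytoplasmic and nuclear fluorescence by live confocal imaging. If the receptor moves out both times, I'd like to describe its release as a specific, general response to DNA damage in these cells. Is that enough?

Add a related nuclear receptor to both arms. In mammalian cultures, a receptor can be released selectively in one death setting yet move together with its paralog in another. Your fish cells may or may not do this, and one tagged protein cannot tell you.

1. Tag a paralog, such as estrogen-related receptor gamma, with mCherry at the same end. Confirm that both receptors are nuclear in your resting cells.
2. Image both after ultraviolet light, camptothecin and the corresponding mock treatments. Use the same line and the same series of times before rupture. This step matters most, because a paralog that stays put after irradiation does not answer for camptothecin.
3. Where both leave, add an inert nuclear reporter. Losing it suggests leaky nuclei or broken transport, whereas keeping it suggests that the receptors are regulated together.
4. Where neither leaves, verify that the treatment took effect and extend the imaging.

Describe release as selective for each treatment that moves only your target. If both qualify, go on to inhibitors and mutants to ask whether they use the same pathway.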